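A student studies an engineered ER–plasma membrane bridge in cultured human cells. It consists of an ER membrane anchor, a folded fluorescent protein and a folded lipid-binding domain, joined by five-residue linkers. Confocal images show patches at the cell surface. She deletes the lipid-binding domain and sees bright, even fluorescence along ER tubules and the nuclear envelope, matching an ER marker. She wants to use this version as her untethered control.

When can deleting an anchor mislead?

It can when it frees a long disordered linker. Yeast Ist2 cut this way can mislocalize and apparently aggregate unless given another anchor, so relocating its partner needs a different design.

Does that concern apply here?

No. Her linkers are only five residues long, so the deletion leaves a folded protein on an ER anchor.

How should she proceed?

She should use the deletion as planned. Findings on freed tethers vary among laboratories, making imaging the proper check, and hers already shows even ER distribution.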